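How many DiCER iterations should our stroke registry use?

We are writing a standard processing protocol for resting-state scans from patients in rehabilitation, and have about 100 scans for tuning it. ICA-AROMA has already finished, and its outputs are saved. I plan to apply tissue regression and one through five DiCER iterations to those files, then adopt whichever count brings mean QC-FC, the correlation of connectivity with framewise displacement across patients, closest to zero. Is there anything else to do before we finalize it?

Yes, go back to before those saved files. They represent one outcome of a randomly initialized ICA. Another initialization leaves different residuals, and DiCER amplifies the change because it derives its regressors from them. A hundred patients will not smooth this away. Swings on the order of a tenth in signed mean QC-FC are plausible, so an iteration count can land on zero by luck. Bootstrapping your existing outputs cannot show this.

1. Keep the patient list, minimal preprocessing and parcellation unchanged. Treat each iteration count as a candidate with fixed settings.
2. Generate about ten AROMA results per patient using distinct, recorded seeds. Clear cached outputs, override any default seed, and confirm that the components really change.
3. For each of the ten versions of the cohort, redo tissue regression, all five DiCER candidates, filtering and connectivity. Reuse no regressors between versions. This full rerun is the essential part.
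4. Obtain QC-FC for each version and candidate without pooling connectivity matrices. Record the median absolute value alongside the signed mean, which can be zero through cancellation.
5. Tabulate the average, lowest and highest value of both summaries. Divide the standard deviation across versions by the square root of their number, and add versions until this error is small compared with the differences you must judge.
6. Where a candidate falls within another's range, describe their order as run-dependent. Use a paired bootstrap of patients on the run-averaged difference to assess sampling uncertainty.
7. In each version, check the rank correlation of QC-FC with inter-regional distance and a measure of retained signal, such as network contrast. Rerun any recovery prediction as well. More iterations can tighten QC-FC while worsening distance dependence, stability and prediction.

Put the range in your protocol, since a clinic processing its data once is exposed to all of it. Evidence on the size of this effect is sparse and may not transfer to stroke, so let your own reruns guide the choice.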